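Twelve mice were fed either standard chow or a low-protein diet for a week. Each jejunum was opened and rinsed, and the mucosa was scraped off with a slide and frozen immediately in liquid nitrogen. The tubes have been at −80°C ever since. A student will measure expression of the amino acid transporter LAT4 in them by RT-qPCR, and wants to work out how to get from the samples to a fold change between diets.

A hasty Western blot of these samples could mistake digestion in the tube for low expression in the mouse. Scraping probably breaks cells open amid mucus and digestive proteases, and LAT4 protein can end up too degraded to measure. For blotting, one washes the intestine and releases intact villi with cold EDTA before lysis.

This student, however, is measuring RNA, which proteases do not cut. Rapid freezing and a denaturing extraction control the RNases, so the scrapings are suitable. The calculation follows from how the signal arises.

1. The signal begins as transcripts in the tissue. To preserve them, homogenize each sample in guanidinium lysis reagent without letting it thaw first. Purify the RNA, treat it with DNase, and check its integrity as usual.
2. Reverse transcription gives a starting number of cDNA copies, N, proportional to transcript abundance. Use equal amounts of RNA, and include controls without reverse transcriptase and without template.
3. Each PCR cycle ideally doubles the product, giving N × 2^c copies after c cycles. Confirm near-doubling for each primer pair with a dilution series.
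4. Fluorescence crosses the threshold at cycle Ct, when a fixed amount of product has formed. N is therefore proportional to 2^(−Ct).
5. Differences in input affect LAT4 and a stable reference gene alike, so they cancel in a ratio. For each mouse, calculate ΔCt = Ct(LAT4) − Ct(reference).
6. Comparing diets takes a second ratio. Calculate ΔΔCt = mean ΔCt(low protein) − mean ΔCt(chow), which gives a fold change of 2^(−ΔΔCt).

Run the statistics on the ΔCt values, with each mouse as one replicate, and report the result as relative LAT4 mRNA. The student can go ahead with the tubes already in the freezer.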